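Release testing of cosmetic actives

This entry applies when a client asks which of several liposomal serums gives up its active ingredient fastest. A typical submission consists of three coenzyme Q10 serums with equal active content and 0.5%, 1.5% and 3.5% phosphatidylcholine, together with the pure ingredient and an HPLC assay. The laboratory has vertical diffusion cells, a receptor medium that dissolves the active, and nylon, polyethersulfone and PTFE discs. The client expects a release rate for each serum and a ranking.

Analysts commonly accept a disc if the dissolved active crosses it much faster than the products do. However, a disc that catches liposomes widens that very gap, so this test can favor the worst material. Discs that agree on a solution may differ severalfold on a lipid-rich serum.

1. Run every serum on every material, using one pore size and about six replicates. Always include the richest serum, where interference is most likely. Add a solution control with the same solvent and concentration.

2. Presoak the discs in receptor medium, because unwetted pores block diffusion. An hour can suffice for hydrophobic PTFE in 50% ethanol, but aqueous media may fail to wet it.

3. Sample for about eight hours, replacing each withdrawal. Account for the removed active with Q = (CV + vS)/A. Here C is the current concentration, V the receptor volume, v the sample volume, S the sum of previous concentrations and A the area.

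4. Fit the linear part of Q against √t. Record the slope as the rate and the squared horizontal intercept as the lag, since a disc can both slow and delay transfer.

5. Cut up every used disc, sonicate it for 15 minutes in ethanol and assay the extract. This reveals retention that rates can miss.

6. Calculate each sample's rate ratio between materials, with a confidence interval. Ratios that vary with composition beyond scatter, or rankings that reverse, mean that at least one disc affects the comparison.

7. Reject materials that show slower release, longer lag and more retention together. Favor short lags and low retention across all serums. Evidence is too limited for fixed cutoffs, so repeat this work for each new active or medium.

8. Test the receptor for lipid, because liposome passage or rupture could exaggerate release. Tell the client that skin permeation may follow a different order.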